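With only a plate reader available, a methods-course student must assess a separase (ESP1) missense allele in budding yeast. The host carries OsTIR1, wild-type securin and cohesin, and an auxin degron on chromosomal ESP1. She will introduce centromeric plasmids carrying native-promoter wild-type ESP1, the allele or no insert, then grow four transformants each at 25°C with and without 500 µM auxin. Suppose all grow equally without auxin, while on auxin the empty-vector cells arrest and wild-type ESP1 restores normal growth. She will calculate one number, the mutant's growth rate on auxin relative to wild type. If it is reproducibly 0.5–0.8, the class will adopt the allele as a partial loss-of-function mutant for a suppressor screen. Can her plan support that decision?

The ratio identifies partial loss of function if growth on auxin depends on the plasmid, the deficit belongs to the allele, and the mutant performs better than no gene at all.

Arrest of the empty-vector cells establishes that the degron depletes chromosomal Esp1 below what growth requires. Full rescue by wild-type ESP1 shows that plasmid expression is adequate and that 500 µM auxin is not appreciably toxic under these conditions. Equal growth without auxin argues against a dominant poison or a plasmid burden.

Centromeric plasmids vary somewhat in copy number, and individual transformants can carry unrelated mutations. Agreement among four transformants makes a clonal accident unlikely. Selection for extra copies would tend to mask a weak allele, so it would not create the deficit.

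The least direct link is between optical density and successful division. Cells short of separase can keep gaining mass while missegregating their chromosomes, so turbidity might make a dead allele look partly active. However, the empty-vector cells undergo the same depletion and are read in the same way, and they arrest. A growth rate of 0.5–0.8 of wild type therefore reflects real rescue. The shortfall could come from slower cycles or from inviable daughters, but either is consistent with insufficient separase function.

The substitution might impair folding, localisation, securin binding or cohesin cleavage, and the ratio cannot distinguish these or be read as a percentage of enzyme activity. The decision requires neither. Securin and cohesin are wild type, so the defect is measured against the protein's normal partners, and a reproducible deficit leaves room for suppressors to improve growth.

The plan supports the decision as it stands. If the ratio is reproducibly 0.5–0.8, the class can adopt the allele as a partial loss-of-function mutant under the tested conditions.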